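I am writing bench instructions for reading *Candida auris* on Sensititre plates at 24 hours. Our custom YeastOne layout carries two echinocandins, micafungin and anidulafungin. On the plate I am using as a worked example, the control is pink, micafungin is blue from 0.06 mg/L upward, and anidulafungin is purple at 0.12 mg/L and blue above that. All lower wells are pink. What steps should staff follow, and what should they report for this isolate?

**Best answer:** The usual approach is to take the first purple or blue well, and its weakness is that the dye measures metabolism, which can continue after growth is inhibited. In *C. auris* this causes trouble with caspofungin. A wild-type isolate may color that whole row pink, so the reader has to disregard the dye and find where growth drops by about 50% against the control.

Your layout has no caspofungin, so the ordinary color reading is the right one. I would give staff these steps:

1. Check the purity plate and confirm that quality control results are acceptable.
2. At 24 hours, confirm that the drug-free well is pink. If it is not, leave the MICs unread and follow the manufacturer's instructions for inadequate growth.
3. Scan the micafungin row from the lowest concentration upward, and record the first purple or blue well. In your example, that is **0.06 mg/L**.
4. Do the same for anidulafungin. Purple counts as the endpoint, so your example is **0.12 mg/L**.
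5. If either row has no purple or blue well, record its MIC as greater than the highest concentration tested.
6. If either MIC is above 0.25 mg/L, refer the isolate for *FKS1* sequencing or confirmatory testing. Do this even below the tentative CDC breakpoint of 4 mg/L, which can miss roughly a third to a half of mutants.

Your isolate meets neither referral condition, so report the two MICs in the normal way. There is no reason to add a button-size estimate for these drugs. Doing so would make it more likely that a resistant isolate is called susceptible.

Label the 0.25 mg/L threshold as a screening value in your instructions, because its supporting evidence is limited. You can check how it performs locally by running sequenced mutants and wild types on your own layout.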